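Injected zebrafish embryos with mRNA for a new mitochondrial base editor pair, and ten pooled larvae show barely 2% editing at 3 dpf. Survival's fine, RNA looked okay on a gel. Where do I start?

Start by injecting a proven editor pair alongside yours, with a little GFP mRNA as a tracer, and sequence 8–12 fluorescent larvae individually, plus uninjected controls to establish background.

- If only your pair fails, design is the problem, which is my best bet. Check that the C follows a T and that the TALE sites match your strain, then swap the DddA halves or try the other split. With G1333 and a central C, favour the C-terminal half on the TALE recognizing the opposite strand, but test both orientations in fish. DddA11 helps with non-TC targets.
- If both fail, suspect the mRNA or dose. A gel won't confirm capping, so remake it capped and polyadenylated, and try roughly 100, 200 and 400 pg per arm.
- If larvae vary widely, improve delivery by injecting into the cell at the one-cell stage.

Without a proven pair, blot for both arms' tags at 6–24 hours.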